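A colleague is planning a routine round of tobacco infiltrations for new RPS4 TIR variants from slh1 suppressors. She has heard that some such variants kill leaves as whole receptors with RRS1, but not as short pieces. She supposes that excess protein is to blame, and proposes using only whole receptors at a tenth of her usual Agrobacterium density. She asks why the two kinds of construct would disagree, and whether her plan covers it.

The disagreement is real. A38V and L101F eliminate the tobacco cell death caused by the TIR domain on its own. In complete RPS4 they still allow death, with either RRS1-SLH1 or effector-activated RRS1-R. Neither appreciably alters protein accumulation in either construct.

The reason remains unsettled. Transient expression could be hiding a defect, or the free domain could switch on defense in a different way from the assembled complex. Excess protein has not been shown to be the cause, nor dilution to be a remedy, so killing at her lower density would not clear a variant.

Her plan also drops the assay that does catch these variants, and whole receptors alone can miss something like a third of TIR suppressor candidates. She should keep her usual density and add GFP-tagged residues 1–250 for every variant, infiltrated without partner or effector beside the wild-type piece. Blots of both formats follow at two days and scoring at three. Any well-accumulating variant that fails only as a fragment should stay on her list and go forward to crosses that test whether it causes suppression.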